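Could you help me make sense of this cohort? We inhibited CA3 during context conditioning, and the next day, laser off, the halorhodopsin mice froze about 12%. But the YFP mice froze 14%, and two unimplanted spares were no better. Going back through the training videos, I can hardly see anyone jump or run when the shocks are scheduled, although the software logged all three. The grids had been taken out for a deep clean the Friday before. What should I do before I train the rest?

Your mice almost certainly got little or no shock, so hold the rest until you've measured current at the bars. A working shock produces an obvious jump or run, and the unimplanted spares failing too points away from surgery, virus or light. The software log usually records only that the command was sent.

Most likely a grid cable was left unplugged or a floor wasn't seated against its contacts after cleaning. Reseat everything and look for bent pins or broken wires. Next, moisture or cleaner residue may be shorting the bars or insulating the contacts, so rinse with distilled water, dry thoroughly and make sure the grid isn't touching the waste pan. Also check that the shocker is on, under remote control and out of test mode, with the dial where you left it.

Then run your actual protocol in each empty, fully assembled box, measuring with the manufacturer's current tester across several pairs of bars. An ordinary multimeter can misread scrambled output. If there's current at the shocker but none at the floor, swap the cable and then the grid. If manual triggering works but the program doesn't, check the trigger lead and output assignment. If neither works, borrow a shocker.

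Once the readings are right, condition two or three naive spares at your usual setting, typically 0.5 to 0.75 mA for 2 seconds. Go ahead when you see a clear reaction to every shock, freezing building during training and your normal recall the next day, often around 40 to 60%.

This cohort tells you nothing about CA3 either way. You could retrain the mice, preferably in a distinct context, but analyze them separately because they've had context exposure, laser and possibly weak shocks. Check any other experiments run since that Friday too. From now on, measure the current each training day and watch the first mouse's first shock live, so that a fault costs you one animal at most.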